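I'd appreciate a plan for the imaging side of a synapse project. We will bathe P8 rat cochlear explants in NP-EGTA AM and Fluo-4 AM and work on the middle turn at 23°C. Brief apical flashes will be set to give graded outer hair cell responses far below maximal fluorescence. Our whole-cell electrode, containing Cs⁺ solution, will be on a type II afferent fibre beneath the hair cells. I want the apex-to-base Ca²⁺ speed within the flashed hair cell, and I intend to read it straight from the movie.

Reading it from the movie is right for this experiment. Speeds become misleading when the outer hair cell itself is loaded through a whole-cell pipette, which leaves apex-to-base spread at about a third of the speed in intact, AM-loaded cells.

Your electrode opens into the afferent fibre. That fibre meets the hair cell at a chemical synapse and shares no cytoplasm with it, so the pipette can neither add buffer to the hair cell nor drain anything from it. The cell you are imaging is intact.

1. Establish the afferent recording as you normally would.
2. Collect baseline frames of the hair cell, then deliver your apical flash while continuing to image.
3. Convert each pixel to ΔF/F₀, using its mean preflash fluorescence as F₀.
4. Display the result against time and distance from the apex.
5. Fit the position of the advancing front against time.

Report the fitted slope as the apex-to-base speed in intact, AM-loaded outer hair cells.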